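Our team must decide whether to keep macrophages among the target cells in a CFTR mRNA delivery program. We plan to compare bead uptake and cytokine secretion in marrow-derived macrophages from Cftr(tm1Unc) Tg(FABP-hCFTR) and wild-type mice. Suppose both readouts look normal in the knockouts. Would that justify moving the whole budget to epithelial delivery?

It would not. Those knockout macrophages already express human CFTR from their supposedly intestine-restricted transgene, so normal readouts cannot show they do without it.

Verify this in your cultures alongside wild type. Sequence RT-PCR products made from DNase-treated RNA with primers recognizing either species' CFTR. Look for human sequence and a blank reaction without reverse transcriptase.

Then try your assays on transgene-free Cftr-null donors, starting small because intestinal blockage often kills them young. A defect isn't assured, but the comparison addresses your question. Keep macrophages in the program while that pilot runs.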